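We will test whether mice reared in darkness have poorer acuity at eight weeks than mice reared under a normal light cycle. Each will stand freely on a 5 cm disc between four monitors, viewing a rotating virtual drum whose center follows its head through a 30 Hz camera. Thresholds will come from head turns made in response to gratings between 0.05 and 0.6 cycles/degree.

We will slow recentering on purpose, because rapid shifts can resemble looming, making the mouse flinch and move the drum again, even with accurate tracking. The center will initially average the last 20 head positions, while rotation and scored head angles bypass this averaging. That window is only a starting guess, based on informal observation. Using live mice, we will log head and center positions and lengthen the window until shifts and flinches no longer provoke one another. Both rearing groups will then be tested with that same setting.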